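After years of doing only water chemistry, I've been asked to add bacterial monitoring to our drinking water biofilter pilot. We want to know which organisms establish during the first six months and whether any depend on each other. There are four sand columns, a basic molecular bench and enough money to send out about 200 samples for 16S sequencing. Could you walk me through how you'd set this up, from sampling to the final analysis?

I'd run the four columns as identical replicates and sample the sand repeatedly. That will show who establishes, though 16S can only suggest dependencies.

Sample weekly for eight weeks, then fortnightly to week 26. Those 17 dates give you:

- 136 sand samples from two depths per column
- 17 influent and 24 monthly effluent samples
- 4 starting sand samples
- 19 blanks, mock communities and repeats

Fit side ports before startup, and collect about 1 g of sand at a consistent point in the backwash cycle. Filter 1 to 2 litres of water through 0.2 µm membranes, quenching any chlorine with thiosulfate. Freeze everything, ideally at -80 °C. Each time, record flow, temperature, pH, oxygen, DOC, ammonium, nitrite and nitrate.

Extract 0.5 g of sand with a bead-beating soil kit, randomising dates across batches and including a blank in each. Practise on spare material, because early yields will be low. Request V4 sequencing with 515F/806R at about 30,000 reads per sample. Add total 16S qPCR if possible, since a growing population can still fall in percentage.

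For the analysis:

- Use DADA2 to infer sequence variants (ASVs), classify them against SILVA, and check the blanks.
- Define establishment beforehand, such as three consecutive detections in three columns, with enrichment over the influent.
- Plot abundances and a Bray-Curtis ordination through time, treating columns as your replicates.
- Look for associations among common taxa that recur across columns after allowing for time and chemistry. ASVs at a fixed ratio may be gene copies from one organism or the partners you're looking for. Keep distantly related pairs separate, and merge nearly identical ones only if BLAST finds both in one genome. Many biofilter organisms lack genomes, so analyse unresolved pairs both ways.

Your chemistry will provide the best supporting evidence, such as ammonia oxidisers appearing, nitrite peaking, then Nitrospira rising. To test a suspected dependency, incubate mature sand in bottles with and without the proposed intermediate.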